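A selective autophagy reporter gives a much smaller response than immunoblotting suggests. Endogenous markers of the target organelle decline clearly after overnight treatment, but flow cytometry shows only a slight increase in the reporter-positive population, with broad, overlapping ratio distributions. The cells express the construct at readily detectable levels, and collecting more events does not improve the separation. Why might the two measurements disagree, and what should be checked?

Most likely the reporter is under-reporting, because the two assays measure different things. The blot shows net loss accumulated overnight, whereas flow shows reporter currently in acidic lysosomes relative to the rest. Excess or mistargeted reporter adds a large neutral signal that swamps the change, and more events only define the same overlap more precisely. Check localisation against an organelle marker, and replot your existing data in narrow expression bins, using the per-cell ratio in live singlets. If dimmer cells separate better, sort a low-expressing stable population. Compare median ratios too, since a positive gate can miss a modest shift in every cell.

Timing and handling come next. Lysosomal reporter is eventually degraded, and strongly responding cells may detach, so sample at 4, 8, 16 and 24 hours and keep the floating cells. Run them live and promptly, because fixation removes the pH gradient that Keima and tandem reporters depend on. A treatment that partly neutralises lysosomes also compresses the ratio.

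Alternatively, the blot may overstate autophagy. Markers can fall through proteasomal degradation, reduced synthesis or dilution by growth. In mitophagy, for example, outer membrane proteins such as TOM20 and the mitofusins can be lost without the organelle being removed. Blot several markers from different compartments, normalise to total protein, and check transcripts if the loss remains unexplained.

The most informative experiment is to run flow and blots on the same samples, with a known inducer, in control and FIP200 or ATG7 knockout cells. Bafilomycin A1 is a quicker substitute, at 50 to 100 nM over the shortest effective treatment, as overnight exposure can be toxic. If the known inducer barely shifts the ratio, suspect the reporter or cytometer settings. If marker loss survives both autophagy and lysosome blockade, the reporter is probably right. If the loss is rescued but flow stays flat, switch to a reporter cleavage blot or a HaloTag pulse-chase processing assay, which gives a cumulative readout.

If your target is lipid droplets, heavy delivery may itself weaken acidification and trigger lysosomal exocytosis, so both ratio and cleavage assays could read low. In that case, count droplets enclosed by LAMP1, which doesn't depend on pH, and check for export by measuring surface LAMP1 and triglyceride in serum-free medium.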